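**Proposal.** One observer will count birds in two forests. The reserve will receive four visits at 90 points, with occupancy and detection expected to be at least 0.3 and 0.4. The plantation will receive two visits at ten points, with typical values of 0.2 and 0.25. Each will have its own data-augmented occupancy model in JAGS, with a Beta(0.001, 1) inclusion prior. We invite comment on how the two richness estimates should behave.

**Review.** Differences between observers would normally concern me, but you have only one. More consequential is that the same algorithm will face very different numbers of linked unknowns. Where a master variable is free to change only when all its subordinates are zero, adding subordinates can slow its movement, even as the information improves.

The master variable here is a species' inclusion indicator, tied to 90 occupancy states in the reserve and ten in the plantation. This is probably the reason that thorough surveys mix badly, though the pattern is better established than its explanation. Using [1 − ψ(1 − (1 − p)^J)]^S, for occupancy ψ, detection p, J visits and S points, the reserve should miss virtually nothing and the plantation about 40% of typical species. A reader guided by R-hat could trust the wrong forest, and even conclude that the plantation is richer when it isn't.

Please state the expectations separately. The reserve is the fit at risk of a richness R-hat above 1.5, possibly infinite, through slow indicator mixing that longer runs may not cure. The plantation should converge more easily, but with more than 15–20% missed, its estimate will be wide and quite possibly too high. Treat that only as a sign of overlooked species. For the reserve, vary the starting indicators, diagnose the hyperparameters on their own, and show each chain's richness trace, noting any that remain stuck.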